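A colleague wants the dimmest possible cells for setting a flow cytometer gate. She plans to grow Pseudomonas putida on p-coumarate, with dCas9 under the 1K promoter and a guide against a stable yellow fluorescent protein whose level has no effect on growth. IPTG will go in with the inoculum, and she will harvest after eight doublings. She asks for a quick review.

Inducer timing would need changing if she were repressing pcaIJ to make β-ketoadipate on this medium, where waiting for early exponential growth raises the yield. Her target, however, is a reporter that leaves growth untouched, so weakly repressed cells have no advantage over their neighbors. What limits her is the fluorescent protein already present, which takes more than six doublings to dilute deeply. Delaying IPTG would only use up some of those divisions. She should induce at inoculation and harvest after eight doublings, as planned.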